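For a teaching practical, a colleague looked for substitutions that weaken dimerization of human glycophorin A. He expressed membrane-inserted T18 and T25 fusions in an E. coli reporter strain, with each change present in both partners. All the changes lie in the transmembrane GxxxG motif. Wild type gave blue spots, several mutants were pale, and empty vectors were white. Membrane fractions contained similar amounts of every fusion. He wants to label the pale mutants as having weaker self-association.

Rejecting these results because the fusions are anchored would discard a sound experiment. Anchored constructs can hide defects when the interface is periplasmic, and the remedy then is to express that domain alone in the cytoplasm. His substitutions, however, lie in the transmembrane motif that drives glycophorin A dimerization. Removing the helix would remove the very contact he wants to measure. His controls behave properly, and similar membrane levels argue against protein loss. He should keep the constructs and label the pale mutants as planned.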